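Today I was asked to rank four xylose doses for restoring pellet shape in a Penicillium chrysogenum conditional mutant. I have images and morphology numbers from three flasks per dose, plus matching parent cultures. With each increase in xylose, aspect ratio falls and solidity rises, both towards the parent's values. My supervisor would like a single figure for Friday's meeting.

Morphology number will do for this figure. It is roughly (solidity/aspect ratio)^1.5, so I would distrust it if patches of recovering hyphae were dragging solidity down while the pellets became rounder. Those changes can cancel. In my cultures solidity climbs as aspect ratio drops, so both push the score towards the parent and nothing is masked. I will plot each flask's mean score against xylose, add the parent, and rank the doses by the remaining gap, using variation between flasks for the intervals.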